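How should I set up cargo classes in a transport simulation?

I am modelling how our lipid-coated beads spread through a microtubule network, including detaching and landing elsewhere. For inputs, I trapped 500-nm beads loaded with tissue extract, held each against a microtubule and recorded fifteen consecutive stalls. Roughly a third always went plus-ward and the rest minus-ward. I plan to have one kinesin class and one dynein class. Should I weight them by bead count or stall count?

Neither weighting is justified yet, because those classes may not exist. Fifteen consecutive stalls sample the motors facing the microtubule in one orientation. Beads carrying both motors could give your data, yet change direction on landing elsewhere, which would transform your predicted spread. Lift each bead, let it tumble with the laser off, and retest it on the same microtubule, treating placements as your trials. With plus-ward probability p = 1/3, similar beads all carrying both should reverse in 2p(1−p), or four ninths, of independent retests. Fixed classes never reverse. Build your model after checking.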